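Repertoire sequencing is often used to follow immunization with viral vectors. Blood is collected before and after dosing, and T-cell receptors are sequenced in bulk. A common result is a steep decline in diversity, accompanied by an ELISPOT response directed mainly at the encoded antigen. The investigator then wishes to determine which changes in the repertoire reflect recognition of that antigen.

Attribution requires sequenced empty-vector controls, matched for production, dose, route and schedule. ELISPOT cannot substitute, because it overlooks many cells that expand. The vector preparation alone may reproduce the entire decline, sometimes about tenfold, although this magnitude is poorly established and should be measured for each platform.

At equal sequencing depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p. Compare log10(D_after/D_before) between groups, assigning only the excess change to the antigen. Where declines are similar, V/J usage and the total frequency of clones above 1% may still distinguish vaccinated animals from controls.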